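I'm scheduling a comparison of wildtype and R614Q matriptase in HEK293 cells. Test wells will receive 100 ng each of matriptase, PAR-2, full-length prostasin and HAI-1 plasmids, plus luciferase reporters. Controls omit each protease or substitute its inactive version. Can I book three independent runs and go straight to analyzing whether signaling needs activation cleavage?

Unequal inhibitor doses could skew this comparison, but your HAI-1 is constant.

With any rebuilt pathway, I ask whether a component has lost its native setting, since that can make real activity vanish. Malaria antibodies, for example, look weaker against coat protein on beads than against live parasites, possibly because the presentation differs. Your equivalent would be soluble prostasin, which stimulates wildtype but leaves R614Q falsely negative, probably for want of a common membrane.

That requires prostasin to be supplied detached. Your full-length construct retains its anchoring signal and is expressed alongside matriptase, so the problem doesn't arise.

Book the three runs. Change medium at 18 and 48 hours, starve overnight, and normalize each firefly/Renilla ratio to its matching no-matriptase control. Expect R614Q to signal about as well as wildtype.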